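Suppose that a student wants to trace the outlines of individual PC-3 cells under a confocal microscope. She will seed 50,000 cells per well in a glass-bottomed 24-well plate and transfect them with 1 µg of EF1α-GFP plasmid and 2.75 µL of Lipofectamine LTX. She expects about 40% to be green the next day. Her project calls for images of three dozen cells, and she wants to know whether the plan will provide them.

**Question 1. When would this recipe be worth changing?**

It would be worth changing if her work depended on a large share of the cells expressing GFP. PC-3 responds strongly to foreign DNA, and the standard amount of plasmid costs positive cells. Using 0.1 µg with the same 2.75 µL of lipid brings the share up from roughly four in ten to roughly seven in ten.

**Question 2. Which detail decides whether that matters for her?**

The deciding detail is that she needs only 36 cells, each imaged separately. Even without allowing for growth, 40% of 50,000 is about 20,000 green cells. Heavy losses during handling would still leave far more than she could photograph, and she can simply pass over the dark ones.

**Question 3. What should she do?**

A larger positive fraction would only add to her surplus, and it would not in itself promise a brighter outline for any one cell. She should transfect with 1 µg as intended and collect her three dozen images the following day.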